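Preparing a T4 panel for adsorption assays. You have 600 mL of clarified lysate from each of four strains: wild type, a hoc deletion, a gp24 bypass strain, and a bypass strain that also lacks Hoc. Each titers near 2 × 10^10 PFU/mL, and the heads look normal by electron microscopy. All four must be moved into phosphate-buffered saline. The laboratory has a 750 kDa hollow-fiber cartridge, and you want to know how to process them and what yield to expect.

The usual approach is to pump all four through the cartridge and expect wild-type recovery, but a phage can be retained by the membrane and still lose infectivity. T4 lacking both gp24 and Hoc is at particular risk, even below about 0.7 bar. Normal micrographs do not rule this out, nor does Hoc's small effect on heat and pH tolerance.

Use size exclusion for that strain by default. Equilibrate Sepharose 4B in the final buffer, run it by gravity, and collect the void-volume peak, splitting large volumes across runs. The column dilutes the sample, so calculate the titer you need. Adsorption assays often require no concentration. If yours does, grow a richer lysate, or test precipitation or gentle centrifugal concentration on an aliquot, since neither is known to be safe. Keep both bypass strains cool and near neutral pH.

Before committing any mutant to the cartridge, do the following.

1. Reserve most of the lysate, and pilot a portion alongside wild type at the intended pressure, flow and number of pump passes.
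2. Hold an unpumped aliquot in the final buffer for the same time.
3. Titer the input, exchanged material, concentrate, permeate and held aliquot in replicate that day.
4. Calculate each stage's recovery as (output titer × output volume)/(input titer × input volume). An unchanged titer after tenfold concentration means 90% was lost.
5. Locate the loss. Phage in the permeate indicates leakage, phage in a rinse indicates holdup, and decline without pumping implicates buffer or temperature. Remaining mutant-specific loss suggests mechanical damage.
6. Scale up only when repeated pilots deliver enough infectious phage, and retiter before use.

The evidence is thin and the mechanism unproven. No safe pressure or standard yield is established, so plan from your own recoveries.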